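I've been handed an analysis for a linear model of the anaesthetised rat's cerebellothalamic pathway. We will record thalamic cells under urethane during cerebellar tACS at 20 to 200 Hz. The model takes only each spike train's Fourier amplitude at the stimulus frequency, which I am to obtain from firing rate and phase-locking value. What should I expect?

Anaesthesia would normally limit the interpretation, but the model describes the anaesthetised animal. I pause instead at summing spikes across the cycle, because contributions with opposite signs disappear from a sum. Cerebellar tACS often gives thalamic cells two peaks half a cycle apart, especially at the most effective frequencies. Anyone asking whether those cells are entrained must also score doubled phases and take the larger value.

For cancellation to mislead me, though, it would have to remove something that I need. I want only the component at the stimulus frequency, and two equal, opposite peaks really do contribute nothing to it. Their rhythm lies at even harmonics, which this model doesn't take.

I therefore expect small amplitudes in cells with evenly matched peaks, even if the population average is greatest near 125 Hz, and those small values will be correct. I'll compute the ordinary phase-locking value over whole cycles, multiply by twice the mean firing rate, and report that as modulation at the stimulus frequency.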